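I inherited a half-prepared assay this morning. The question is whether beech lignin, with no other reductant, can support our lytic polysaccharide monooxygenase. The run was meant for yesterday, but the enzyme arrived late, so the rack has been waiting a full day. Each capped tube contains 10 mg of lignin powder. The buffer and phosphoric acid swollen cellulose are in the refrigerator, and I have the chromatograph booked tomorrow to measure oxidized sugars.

I will add buffer, cellulose and enzyme to these same tubes in one go and run the assay as intended.

Does the lost day matter? It could if the lignin had spent it in warm buffer with the cellulose. With no other donor available, that treatment can leave less oxidized sugar at the end, even if every drop stays in the tube. But my tubes hold only powder, and the cellulose was stored apart. Nothing has been soaking, so I have no reason to weigh again.

Each tube gets a final volume of 1 mL, containing 20 mg cellulose and 0.5 mg enzyme. I will shake them at pH 5 and 50 °C for 24 hours. Tomorrow I will read the oxidized peaks against controls lacking enzyme or donor, and against a 1 mM ascorbate reference, which I expect to be higher.

The case against wet storage is modest, and other labs' outcomes vary. If I ever need to premix, I will test stored against fresh replicates myself. Today I can simply start.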